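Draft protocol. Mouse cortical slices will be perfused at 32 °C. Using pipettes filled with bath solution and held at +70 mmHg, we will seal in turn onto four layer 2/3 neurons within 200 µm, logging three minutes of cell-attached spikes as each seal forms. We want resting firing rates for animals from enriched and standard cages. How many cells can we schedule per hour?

Comments. The throughput rests on observing each cell straight after it has been pushed on. Living cells react to handling, and the reaction can pass for their nature. Primary blood vessel cells, for example, seem poor at expressing plasmids, probably because the delivered DNA provokes a defence that suppresses it.

Here the provocation is the pipette. In dense rat cortical cultures, approach and sealing launch a calcium wave that leaves responding neighbours more excitable for minutes, even with bath solution in the tip and no change in input resistance. Warm slices are untested, but I suspect that your rates could read high, with later cells also affected by earlier seals. Budget for at most four cells an hour until you have checked.

1. Use the lowest pressure that keeps the tip clean.
2. Start logging 10 minutes after the latest seal or failed approach, in both housing groups.
3. In pilot pairs, measure a recovered cell's threshold and evoked firing before a neighbouring seal and 2, 5 and 10 minutes afterwards. Bin cell-attached spikes by minute too.
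4. Base the final schedule on the delay at which excitability has returned and rates are steady.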